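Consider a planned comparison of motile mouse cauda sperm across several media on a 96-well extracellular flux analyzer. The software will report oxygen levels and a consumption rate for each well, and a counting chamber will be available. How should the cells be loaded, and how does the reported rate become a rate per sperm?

Each rate comes from oxygen declining inside a temporary chamber of volume V. At concentration C, evenly dispersed sperm contribute C × V cells, so rate per sperm = rate / (C × V). Whole-well counts overstate that denominator. Measure C afterwards, checking for settling before mixing, because evenness is assumed.

On the XFp, V is 2 µl, and 8 × 10⁶ unattached B6D2F1 sperm per 200 µl give steady rates with full oxygen recovery. Other instruments remain unverified. Use your own V, and omit attachment if a pilot confirms both behaviors.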